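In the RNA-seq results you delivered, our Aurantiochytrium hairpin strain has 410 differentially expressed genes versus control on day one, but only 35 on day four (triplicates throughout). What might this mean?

Most likely the two strains become more alike as the cultures age, either because knockdown fades or because the target matters less by day four. By then, Aurantiochytrium in batch culture has usually stopped dividing and turned to storing lipid.

Look first at the target's normalised counts in both strains on each day. If it's suppressed on day one but recovers towards the control, silencing is weakening. The hairpin promoter may be tied to growth, in which case try one active late. Silencing can also fade despite a steady promoter in the related Schizochytrium, possibly because it lacks an RNA-dependent RNA polymerase (RdRP) to amplify the signal. That may not apply to your strain, so check its genome for an RdRP before testing whether adding one helps. If the target drops in the control too, there's little left to silence, and day one is the informative comparison. If it stays well below the control, the knockdown is holding and the cells have compensated or no longer depend on it.

Another possibility is that the hairpin strain grows slightly slower. A lag of a few hours on day one can change hundreds of genes, with the difference vanishing once both cultures plateau. Offset growth curves and a list rich in ribosomal and nitrogen response genes would point that way.

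The drop could also be partly statistical, since one noisy replicate out of three can remove most of the significant calls. Check the PCA, then plot day-four against day-one fold changes for the 410 genes. Similar fold changes with worse p-values indicate lost power, whereas a collapse towards zero with tight replicates supports real convergence. Expect some shrinkage simply because those genes were selected on day one.

Before sequencing more, I'd run qPCR on the target and a few responders daily, recording biomass and residual nitrogen, ideally with a second hairpin to exclude off-target effects. Measure your final phenotype too, because an early change in lipid can persist after the transcriptomes converge.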